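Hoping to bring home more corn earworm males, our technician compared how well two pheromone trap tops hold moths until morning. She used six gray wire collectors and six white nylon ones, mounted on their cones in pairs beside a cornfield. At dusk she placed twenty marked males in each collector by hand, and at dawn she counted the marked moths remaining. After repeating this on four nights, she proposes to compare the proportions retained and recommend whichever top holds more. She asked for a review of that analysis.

A hasty review would wrongly reject this comparison because one top is gray and the other white. Brightness matters when free-flying males have to find a trap. They appear to use contrast against foliage along with pheromone, so gray wire tends to catch fewer, and wrapping it in white cheesecloth helps. Here, however, every moth being counted was put inside by hand. None had to locate a trap, and the marks exclude any wild arrivals. Visibility on approach cannot have produced a difference, so her ordinary analysis is right.

She should proceed as follows.

1. For each collector on each night, count the marked males still inside, recording living and dead moths separately. Leave out all unmarked moths.
2. Divide the marked total by twenty to obtain the proportion retained.
3. Within each pair, subtract the wire collector's proportion from the nylon collector's proportion for the same night. This allows for the weather and location that they shared.
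4. Average those differences over the four nights for each pair. The same equipment was reused, so the six pairs are the replicates.
5. Calculate the mean of the six averages and its standard error, which is their standard deviation divided by the square root of six. An approximate 95 percent confidence interval is the mean plus or minus 2.57 standard errors.
6. Repeat the calculation using only living marked males, since a top that holds moths but kills them is of little use for supplying live insects.
7. Recommend the top that keeps more usable moths. If the interval includes zero, report that the data do not clearly separate them, and weigh cost and ease of handling.

She needs no cloth wraps or brightness adjustment to answer this question. Her report should describe the result as overnight retention, which is what she set out to measure.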